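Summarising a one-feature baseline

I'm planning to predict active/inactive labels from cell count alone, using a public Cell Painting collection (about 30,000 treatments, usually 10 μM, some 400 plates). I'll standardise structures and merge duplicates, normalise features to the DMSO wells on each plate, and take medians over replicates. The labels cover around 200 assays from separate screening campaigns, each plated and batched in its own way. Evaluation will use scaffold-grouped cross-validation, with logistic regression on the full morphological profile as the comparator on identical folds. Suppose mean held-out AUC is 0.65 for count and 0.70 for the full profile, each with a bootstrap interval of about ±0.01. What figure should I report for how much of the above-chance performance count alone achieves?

Report that cell count alone achieves about 75% of the full profile's above-chance performance. Chance AUC is 0.50, so count gains 0.15 and the full profile gains 0.20, and 0.15/0.20 is 0.75. Dividing the raw AUCs would give 93%, which wrongly credits both models with the 0.50 that guessing earns.

The ratio is less precise than either AUC. Treating the two errors as independent gives roughly ±6 percentage points. Because the models share compounds and folds, their errors are probably positively correlated, which would narrow that somewhat. For the published interval, resample the same assays for both models and recalculate the ratio each time. Use the ratio of the means, since individual assay ratios become unstable when the full model is near chance.

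Cell counts do vary between plates for technical reasons, so it is natural to ask whether count is just identifying plates rich in actives. For that to happen, plate offsets would have to survive your processing and also line up with the labels across many assays. Normalising to each plate's DMSO wells removes the shared offset, and replicate medians damp what remains. The labels also come from separately plated campaigns, so they share no batch errors with the imaging. Even if related actives sit together on an imaging plate, little offset is left to exploit, and I would not discount the figure for it.

You could write: "Under scaffold-grouped cross-validation across approximately 200 assays, cell count alone reached a mean AUC of 0.65, compared with 0.70 for the full morphological profile, recovering about 75% of its above-chance performance."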